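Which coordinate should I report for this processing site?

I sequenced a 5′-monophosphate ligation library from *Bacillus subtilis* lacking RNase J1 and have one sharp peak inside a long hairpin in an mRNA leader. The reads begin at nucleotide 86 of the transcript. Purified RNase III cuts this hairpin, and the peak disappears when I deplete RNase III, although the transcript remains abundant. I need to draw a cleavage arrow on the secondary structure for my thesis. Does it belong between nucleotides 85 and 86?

Yes, draw the arrow between 85 and 86, and report 86 as the first nucleotide of the downstream fragment.

Peak positions in this strain need correcting when the cut leaves a 5′-hydroxyl, as EndoA and the glmS ribozyme do. Such an end cannot accept the adapter. It enters the library after an unidentified activity has removed two nucleotides and exposed a monophosphate, so the real cut looks empty and the peak sits 2 nt downstream.

Your site, however, is cut by RNase III, as both the purified enzyme and the depletion indicate. RNase III leaves a 5′-monophosphate, which is ligatable as soon as it forms. The first base of your reads should therefore be the first base after the cut, and subtracting two would introduce an error.

Apply the ordinary quality checks: make sure the peak stands well above local background and recurs in replicates. If you want additional support, map the upstream fragment in a strain lacking the four known 3′ exonucleases. It should end at 85, directly abutting your peak.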